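**Assessing restored repair**

A hasty reader of stained fly flight muscle would take long nerve branches for healthy ones. In ageing mutants that fly poorly, however, branches often persist or grow while their synapses deteriorate. The stain labels nerve membrane regardless of what it carries.

Likewise, a fluorescence signal between two fusion proteins can suggest that a nerve terminal is ready to release transmitter. It persists when their third partner is cut and release stops, probably because the two still pair. Both readouts report something that outlasts the function of interest.

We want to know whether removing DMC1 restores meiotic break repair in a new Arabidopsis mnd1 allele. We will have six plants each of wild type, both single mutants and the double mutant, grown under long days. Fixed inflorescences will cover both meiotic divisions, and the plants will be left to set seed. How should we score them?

The tempting readout, chromosome shape in meiosis I, is another that can stay normal despite failure and so inflate success. A univalent's outline matches the branch or the fluorescent terminal, while DNA continuity matches the working synapse. The mechanism differs: cohesion probably keeps broken pieces against the sister chromatid. Counting univalents could thus credit this allele with repair that never occurred.

Here the remedy is a later stage, because hidden damage appears when sisters separate.

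1. Base the verdict on anaphase II to early telophase II, with at least about 50 cells per genotype.
2. Count fragments and bridges, treating plants as replicates. Unequal sharing of whole chromosomes is not breakage.
3. Check that seeds per silique approach the low dmc1 value.
4. Report restored repair only if breaks form and late fragmentation stays near that of dmc1.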